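Catalase stirred into diluted manuka honey destroys its peroxide, and the antibacterial activity that disappears is usually credited to peroxide. However, the enzyme also weakens inhibition by methylglyoxal, another ingredient, possibly by binding it. The subtraction then gives peroxide credit for some of its neighbour's work.

Any such subtraction measures everything that the blocker changes. A second effect in the same direction inflates the estimate, while an opposing one shrinks it.

**Worked case**

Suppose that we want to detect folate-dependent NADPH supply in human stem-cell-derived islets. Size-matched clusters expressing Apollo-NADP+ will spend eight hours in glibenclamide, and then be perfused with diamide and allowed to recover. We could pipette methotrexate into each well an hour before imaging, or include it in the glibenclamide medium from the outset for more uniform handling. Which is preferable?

Methotrexate corresponds to catalase, and folate cycling to peroxide. The unintended target is NAD kinase, which makes NADP+ and can be inhibited by long exposure. Unlike in honey, the two effects should oppose each other: blocking folate cycling leaves more NADP+ oxidised, while blocking synthesis provides less. The risk is therefore a false negative, and because the second action takes time, a shorter exposure may avoid it.

Prefer the first schedule. In zebrafish beta cells, 50 µM methotrexate in the last of eight hours of stress lowers the recovery plateau, with no detectable change in half-time. Continuous treatment removes this effect, possibly by preventing expansion of the NADP+ pool. Human clusters may differ, so pilot both schedules against vehicle, leaving the stress at full length. Measure the final plateau relative to each cluster's baseline, and adopt late dosing if it exposes a deficit.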